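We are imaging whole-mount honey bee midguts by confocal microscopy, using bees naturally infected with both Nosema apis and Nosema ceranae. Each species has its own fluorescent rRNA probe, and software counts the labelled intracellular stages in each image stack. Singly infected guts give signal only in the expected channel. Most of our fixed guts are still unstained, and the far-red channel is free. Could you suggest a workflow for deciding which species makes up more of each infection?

Put a probe recognizing the whole genus in that far-red channel, at a separate rRNA site, and include it in every gut. Your software counts only what glows. Either species probe could miss cells in a mixed infection despite those controls, and a two-channel ratio would quietly exaggerate the more detectable parasite.

Count each channel independently within one volume, using the same developmental stages throughout. Let A be N. apis, B be N. ceranae and G be the far-red count. Repeat stacks to estimate measurement variation.

When A + B equals G within that variation, A/(A + B) is reasonable. When it is clearly greater, look for double labelling or dim far-red staining. When it is smaller, keep the fraction 1 − (A + B)/G in its own column as unassigned. Quote the N. apis share as the interval from A/G to 1 − B/G, and name a majority species only if that interval stays well clear of half.

This scheme has not been validated, so try it on your single infections first. The interval fails if the genus probe favours one species or picks up a third.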